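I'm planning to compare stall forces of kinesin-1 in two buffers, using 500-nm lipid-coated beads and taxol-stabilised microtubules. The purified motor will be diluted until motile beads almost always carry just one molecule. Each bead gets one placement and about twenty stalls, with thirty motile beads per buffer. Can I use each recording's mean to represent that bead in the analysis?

**Best answer**

Your twenty stalls share an initial orientation, and readings with a common setup can be tightly grouped yet unrepresentative. On beads carrying kinesin and dynein, one placement often shows only one type, probably because restricted rotation keeps other motors out of reach. There you have to lift the bead, let it tumble with the trap off, and count fresh placements as trials.

For that to happen, though, there must be other motors elsewhere on the surface. Your motile beads carry one molecule, and it's the one pulling. Turning the bead could only bring you back to the same kinesin.

So keep the single placement. Average the clear stalls for each bead, then compare buffers using the thirty bead means in each group.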